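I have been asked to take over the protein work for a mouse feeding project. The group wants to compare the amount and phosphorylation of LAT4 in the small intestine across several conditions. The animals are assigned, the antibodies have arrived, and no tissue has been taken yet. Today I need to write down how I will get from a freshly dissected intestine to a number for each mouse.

Above all, I must get the epithelium clean and detached while its cells are still whole. Scraping would be quicker, but it can cost me the LAT4 band, probably by crushing cells into mucus and digestive proteases. Isolating villi takes longer and still lets me detect phosphorylation changes.

I will stay at 0–4°C and use PBS without calcium or magnesium. Protease and phosphatase inhibitors go in at collection, during EDTA treatment, and at lysis.

1. I slit the segment and wipe away contents and mucus with a coverslip at 45°, sparing the mucosa.
2. I cut 1–2 cm pieces into 20 mL PBS, then give them three 20 mL washes, shaking hard for 10 seconds each.
3. I rotate them slowly in PBS with 2 mM EDTA for 30 minutes and discard the liquid.
4. I collect one fraction after five gentle inversions in 20 mL PBS, and another after 15 vigorous inversions in fresh PBS. I inspect both for villi and adjust the agitation if needed.
5. I pellet the villi at 1,500 rpm (about 400 × g) for five minutes, resuspend in PBS, and spin at 1,000 rpm for three minutes, keeping the pellet.
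6. I sonicate twice for five seconds in 200 µL of 200 mM mannitol, 80 mM HEPES and 41 mM KOH, pH 7.5.
7. I clear at 2,000 × g for 15 minutes, then spin the supernatant at about 100,000 × g for an hour.
8. I snap-freeze the membranes in 30 µL of that buffer for storage at −80°C.
9. I incubate 15 µg in reducing Laemmli buffer for 20 minutes at room temperature, blot, and calculate (phospho-LAT4/actin)/(total LAT4/actin).

Neither the loss from scraping nor phosphorylation drift during isolation is well established. I will keep timings equal and run a pilot, watching for weak full-length bands and smaller fragments, ideally beside knockout tissue.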